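Seeing every cell dead and plenty of protein released, you might assume that brief acid treatment had fully opened *Staphylococcus aureus*. Yet mass spectrometry identifies far fewer protein fragments than after smashing the cells with beads, possibly because the wall partly survives.

Likewise, a wall-digesting enzyme given to whole bacteria can leave purified complexes swamped by wall-binding proteins, probably because it reaches the wall poorly. It does better after detergent lysis. Both treatments seem limited by access.

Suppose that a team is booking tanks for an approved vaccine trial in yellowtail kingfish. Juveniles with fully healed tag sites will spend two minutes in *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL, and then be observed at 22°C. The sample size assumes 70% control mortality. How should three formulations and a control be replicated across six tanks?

That calculation presumes passage through an intact exterior, and an excluded agent has little effect. Here the bacterium is the treatment, and skin and mucus are the probable obstacle. Controls die rarely and unpredictably even at this concentration, so good vaccines could look useless in any layout.

Adjusting the dose is unlikely to help until entry is standardized. With approval for wounding, give every fish one 1–2 mm tail cut under anesthesia just before immersion. Mortality then depends on dose, although protection at the skin may be missed. Pilot 10⁴–10⁷ CFU/mL for 60–80% mortality. Because uninjured fish seldom acquire the infection from tankmates, put equal numbers of all four marked groups in every tank. Cut fish may catch it more readily, so keep cut, sterile-bath controls both there and on separate water.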